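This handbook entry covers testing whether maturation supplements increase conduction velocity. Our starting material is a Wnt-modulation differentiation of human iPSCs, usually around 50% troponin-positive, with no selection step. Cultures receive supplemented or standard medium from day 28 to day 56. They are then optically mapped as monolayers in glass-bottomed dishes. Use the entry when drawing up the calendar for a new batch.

1. Transfer every group into its imaging dishes on day 15, once beating is coordinated. Days 12-18 are acceptable. Waiting until supplementation is nearly over may limit overgrowth, but cells dissociated after roughly day 20 often reconnect badly, and the resulting slow conduction could hide any benefit.
2. Use TrypLE for about 5 minutes at 37°C, then plate on Matrigel in RPMI/B27 containing 10 µM Y-27632. Gentle handling helps survival.
3. Carry out the whole treatment in those dishes, because a second transfer would bring back the risk. Even in shortened pilots, leave 10 days before mapping, since recovery takes about a week.
4. Reserve undissociated wells in each medium. Their velocity and maximum capture rate on day 56 help separate handling effects from supplement effects.
5. Confirm 1:1 capture and continuous wavefronts at both 60 and 100 bpm, as faults may appear only at the higher rate.
6. For each new line, first map same-age sheets transferred on days 14, 18 and 24. The cutoff has been examined in few lines, and its cause is unknown.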